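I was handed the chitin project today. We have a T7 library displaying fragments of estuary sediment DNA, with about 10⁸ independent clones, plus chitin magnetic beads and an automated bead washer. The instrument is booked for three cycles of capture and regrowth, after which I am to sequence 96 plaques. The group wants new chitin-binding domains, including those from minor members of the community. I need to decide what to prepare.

My first concern is how far a single clone must climb. Sugar binding is often weak, and beads may do no better than 10- to 15-fold per cycle after regrowth. Three cycles would then lift one in 10⁸ to one in 30,000 at best, which 96 plaques would miss. Reaching 10% takes log(0.11/10⁻⁸)/log(E) cycles, where E is that gain, so six or seven. I will book eight and save every lysate. Since my E is borrowed from limited experience with wells, I will measure it on beads using a known binder diluted into insertless phage.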